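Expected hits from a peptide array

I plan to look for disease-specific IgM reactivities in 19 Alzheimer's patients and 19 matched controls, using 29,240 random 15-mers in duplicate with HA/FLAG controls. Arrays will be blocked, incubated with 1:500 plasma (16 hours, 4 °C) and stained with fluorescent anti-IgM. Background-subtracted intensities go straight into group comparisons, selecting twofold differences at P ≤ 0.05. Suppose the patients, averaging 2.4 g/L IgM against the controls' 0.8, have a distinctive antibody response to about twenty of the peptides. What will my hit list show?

Let's work out what actually lands on the arrays. At 1:500, the average patient sample supplies 4.8 µg/mL of IgM and the average control supplies 1.6. Much IgM is polyreactive, and its multivalent binding gives signal on many random peptides. Below saturation, we expect that signal to rise roughly with concentration, so a peptide recognized equally well by both groups' antibodies can be about three times brighter in patients.

Does anything remove that difference? Background subtraction takes away the signal from the surrounding surface, but leaves IgM bound to the peptide. The HA/FLAG spots check array performance without correcting for plasma IgM. Saturation could compress some ratios, but we would need threefold to fall below twofold across nearly the whole array, which is unlikely at this dilution.

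We also have 29,240 tests, giving roughly 1,460 chance passes at P ≤ 0.05 if nothing differed. The twofold filter would ordinarily remove many of those, but here the concentration shift itself clears it. Correcting for multiple testing would not fix that, because the shift is real.

So we should expect a long list, plausibly thousands of peptides, almost all higher in patients and mostly reflecting total IgM. The twenty distinctive responses may well be included, perhaps with larger ratios, but membership of the list won't identify them. We should dilute samples to equal IgM concentration, or normalize each array's overall intensity and check for residual dependence on total IgM, then control the false discovery rate and retest candidates at matched IgM.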